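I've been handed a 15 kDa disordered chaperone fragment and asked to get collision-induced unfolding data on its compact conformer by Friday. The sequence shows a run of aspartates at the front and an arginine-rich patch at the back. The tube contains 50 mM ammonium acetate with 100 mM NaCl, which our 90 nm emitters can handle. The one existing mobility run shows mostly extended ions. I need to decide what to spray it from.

Those ends probably hold each other close, so I need minimal screening. Counting all ions by concentration and charge, I = ½Σcᵢzᵢ² gives 150 mM. That should open the chain and raise its charge states, and sodium adducts won't shrink it back. Replacing the NaCl with more acetate would still screen. I'll exchange into 20 mM ammonium acetate alone, then pick an intense, low-charge ion with compact mobility. The precedent is only one protein, so I'll compare compact fractions before and after, weighting all charge states by intensity.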